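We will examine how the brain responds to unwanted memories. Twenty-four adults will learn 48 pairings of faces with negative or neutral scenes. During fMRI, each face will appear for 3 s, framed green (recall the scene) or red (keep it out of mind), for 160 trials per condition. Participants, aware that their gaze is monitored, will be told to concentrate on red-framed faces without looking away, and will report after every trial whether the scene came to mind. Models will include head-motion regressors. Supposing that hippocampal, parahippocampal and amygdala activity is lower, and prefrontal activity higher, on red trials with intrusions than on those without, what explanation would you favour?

The direction of the effect is informative. A scene coming to mind should ordinarily increase hippocampal and parahippocampal activity, and amygdala activity if it is unpleasant. Finding less activity on those very trials, alongside more prefrontal activity, suggests that something is counteracting retrieval.

Could participants simply be withdrawing attention from the face when a memory intrudes? That would require a loss of input large enough to outweigh the retrieval response. Yet both trial types present the same kind of red-framed face for 3 s, under the same instruction to concentrate, and participants know their gaze is monitored. An intrusion also indicates that the face was processed well enough to cue its scene. Inattention would tend to prevent intrusions, lowering activity on the non-intrusion trials instead. A covert shift after the intrusion remains possible, but with the face still fixated and the scene already active, it is a weak explanation for a net fall that includes scene-responsive cortex.

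I would favour reactive, top-down inhibitory control. An intruding memory recruits additional prefrontal control, probably centred on right dorsolateral cortex, which suppresses hippocampal retrieval, parahippocampal scene reinstatement and the accompanying amygdala response. Trials without intrusions need less of this correction. The BOLD contrast does not itself establish the direction of influence, but the pattern is best explained by active suppression of the memory's content and emotion once it breaks into awareness.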